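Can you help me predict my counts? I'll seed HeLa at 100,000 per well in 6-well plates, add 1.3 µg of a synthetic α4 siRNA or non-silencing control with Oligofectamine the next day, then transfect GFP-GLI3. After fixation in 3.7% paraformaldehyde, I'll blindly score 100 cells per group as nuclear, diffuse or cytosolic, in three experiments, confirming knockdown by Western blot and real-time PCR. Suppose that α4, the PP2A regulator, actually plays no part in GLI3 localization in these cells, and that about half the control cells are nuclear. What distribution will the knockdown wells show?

If α4 plays no part in GLI3 localization, removing it leaves the balance of nuclear import, export and retention unchanged, however good the knockdown looks by Western blot and PCR.

An siRNA can also repress partly matching transcripts, which a non-silencing control would not reproduce. To move your counts, though, this particular sequence would have to hit one of the relatively few genes governing GLI3 localization, and hard enough to shift many cells into another category. Most off-target repression is modest, and nothing here points to such a hit, so it doesn't change the prediction.

What you will see is sampling scatter. With 100 cells and a true proportion of one half, the standard deviation is five cells, so individual counts will usually fall between 40 and 60. The three-experiment means could easily differ by about four percentage points in either direction.

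Expect the knockdown wells to look like the controls, with about half the cells nuclear and the rest divided between diffuse and cytosolic in the same proportions.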